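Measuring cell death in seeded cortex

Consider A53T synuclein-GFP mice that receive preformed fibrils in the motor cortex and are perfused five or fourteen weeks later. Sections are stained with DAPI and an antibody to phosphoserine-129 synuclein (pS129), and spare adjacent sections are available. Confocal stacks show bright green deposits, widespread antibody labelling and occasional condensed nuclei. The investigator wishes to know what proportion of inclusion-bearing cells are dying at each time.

Identify inclusions from GFP alone, with the pS129 channel hidden. Accept intense, compact or flame-shaped bodies that exceed size and brightness thresholds set on unseeded transgenic tissue. Assign each to its nucleus in three dimensions, and only then score pyknosis and pS129 independently.

Demanding both signals seems more rigorous, but a small subset of inclusions lacks pS129, and these often occupy pyknotic cells. If, for illustration, 5% are negative, with 80% pyknosis against 2% among positives, the overall rate is nearly 6% and the double-positive count gives 2%. The association is only qualitatively established, so measure it in your own material.

For each mouse, divide pyknotic inclusion-bearing cells by all GFP-defined inclusion-bearing cells, and also split the result by pS129 status. Check the negatives with anti-GFP, ubiquitin and TUNEL staining.

Report cell types separately too, using NeuN, GFAP and Iba1 on adjacent sections. By fourteen weeks astrocytes may hold most inclusions. They can persist for months, whereas inclusion-bearing neurons last roughly a week, so a low pooled fraction can conceal heavy neuronal loss.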